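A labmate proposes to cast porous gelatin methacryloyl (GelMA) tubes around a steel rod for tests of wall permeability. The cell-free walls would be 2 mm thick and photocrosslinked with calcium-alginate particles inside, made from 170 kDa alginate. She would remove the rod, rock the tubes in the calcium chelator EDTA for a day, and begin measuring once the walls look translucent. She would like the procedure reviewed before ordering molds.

Add a trial tube containing fluorescein-labeled alginate, and look at the middle of its wall. Translucency doesn't show that the polymer has left. In 1 mm GelMA discs, 170 kDa alginate persists through two days in citrate, while free gels dissolve within 20 minutes. Results aren't uniform between labs, and clearance from thicker walls in EDTA remains an open question. Similar retention here could skew the permeability values.

She should confirm that the labeled wall starts clearly brighter than an alginate-free one, wash both as planned, and compare mid-wall images at constant settings. Matching signals mean she can proceed.

Persistent signal makes shortened alginate the first thing to try, since 16 kDa material clears those discs in 48 hours of citrate, judging by fluorescence. She would stir 20 mg/mL aqueous alginate under cover at 80 °C for three days, dialyze against water at a 3.5 kDa cutoff, freeze-dry and retest. If that also persists, she should test thinner walls or longer washing before replacing the template.

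"Do people actually understand why it stays behind?"

The best guess is that long chains are caught in the GelMA mesh. That isn't proven, since heating may change the particles' size or strength as well. Her test works regardless, so she should adopt shortened alginate if it alone clears the wall.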